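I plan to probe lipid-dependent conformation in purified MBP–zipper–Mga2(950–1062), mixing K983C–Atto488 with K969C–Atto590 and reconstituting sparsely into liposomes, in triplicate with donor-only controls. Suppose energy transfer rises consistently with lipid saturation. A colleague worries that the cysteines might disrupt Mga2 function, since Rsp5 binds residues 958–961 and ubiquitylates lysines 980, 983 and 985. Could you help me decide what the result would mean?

The result would indicate that lipid saturation changes the conformation of the Mga2 dimer outside the membrane, most simply by bringing the labelled positions closer together on average. The cysteines do not undermine that reading.

Your colleague is right that K983C removes one ubiquitin acceptor, but your measurement contains no Rsp5 and requires no ubiquitin transfer. Both substitutions also lie outside the 958–961 binding motif, leave lysines 980 and 985 intact, and sit dozens of residues from the transmembrane helix that senses the bilayer. To mislead you, the labelled cysteines would have to create a response to acyl chain saturation that the native sequence lacks. That is unlikely for sites so far into the soluble region, and because the same labelled proteins go into every lipid mixture, any fixed perturbation is shared across the series.

The rest of the design supports the interpretation. The zipper holds the subunits together, sparse reconstitution limits transfer between neighbouring dimers, and the donor-only samples account for effects of the lipids on donor brightness.

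You can therefore report that membrane saturation is transmitted to the region between the Rsp5 binding motif and its target lysines, shifting the relative positions of residues 969 and 983 across the dimer. Since the signal averages over many conformations, express it as a change in relative transfer efficiency. It offers a plausible structural route by which the membrane could regulate ubiquitylation.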